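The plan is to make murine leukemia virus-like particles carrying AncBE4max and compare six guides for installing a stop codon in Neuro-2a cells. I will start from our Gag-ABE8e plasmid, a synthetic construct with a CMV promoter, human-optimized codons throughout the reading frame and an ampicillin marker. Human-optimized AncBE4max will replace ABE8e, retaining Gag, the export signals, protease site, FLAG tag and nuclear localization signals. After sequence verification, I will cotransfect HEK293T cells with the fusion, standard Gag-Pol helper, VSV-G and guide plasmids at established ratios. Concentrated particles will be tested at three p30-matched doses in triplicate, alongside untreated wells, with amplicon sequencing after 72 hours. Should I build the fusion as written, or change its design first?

The outcome to guard against is weak editing with all six guides, because a defective fusion would then look like a poor guide set. One route is faulty expression. Native retroviral gag carries splicing signals and other sequence features that can behave unpredictably beside a new insert, yielding particles with little intact editor. Here, however, the entire reading frame is recoded, Gag included, so there is no particular reason to expect those native elements to survive. Further recoding would address no identified defect.

A second route is failed packaging or release. AncBE4max is larger than ABE8e because of its deaminase and two uracil glycosylase inhibitor domains, but the increase is modest relative to the whole fusion. The export signals, protease site and nuclear localization signals are retained, and the helper supplies protease and unfused Gag. Potency may be lower than with the very fast ABE8e, but that cost is shared across guides, and three doses give room to see differences.

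A third is damage to the construct by its own deaminase. That would require appreciable expression during bacterial propagation, which nothing about this CMV-driven, recoded design particularly suggests, and sequence verification is already planned. Deamination of a vector genome is irrelevant because these particles deliver protein and guide RNA.

The comparison itself is sound. Matching p30 equalizes particles rather than active editor, but with one fusion and fixed plasmid ratios, guide-dependent loading is part of the performance being compared. Untreated wells expose sequencing error and existing Neuro-2a variants, while amplicon reads distinguish the intended stop from bystander edits and indels. Seventy-two hours is adequate for transiently delivered editor.

Build the fusion as written and run the six-guide comparison as planned. I see no design fault that warrants a change, and I am fairly confident it will give enough editing to rank the guides.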